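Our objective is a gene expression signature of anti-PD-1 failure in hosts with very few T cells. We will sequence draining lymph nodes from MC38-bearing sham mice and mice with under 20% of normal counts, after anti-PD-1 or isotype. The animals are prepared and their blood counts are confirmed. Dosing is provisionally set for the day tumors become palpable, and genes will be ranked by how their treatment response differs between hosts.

Sequencing will wait until growth curves show host-dependent failure, because just-palpable tumors may respond in both hosts and leave no failure to profile. A preliminary cohort will test antibody alone against isotype in each host at multiple sizes, 100–200 mm³ among them. This check is necessary because responsiveness at that size is inconsistent between laboratories. If advanced tumors are refractory even in shams, we will pilot chemoradiotherapy before antibody in all arms. On limited evidence, only shams should then benefit. A signature obtained that way will be labeled as specific to blockade after chemoradiotherapy.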